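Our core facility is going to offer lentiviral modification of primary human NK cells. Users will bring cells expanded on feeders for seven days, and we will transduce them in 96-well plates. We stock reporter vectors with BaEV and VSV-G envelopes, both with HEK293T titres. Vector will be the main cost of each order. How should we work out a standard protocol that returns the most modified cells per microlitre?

The usual protocol sets a dose from the HEK293T titre and raises it until enough cells are positive. However, those titres tend to flatter VSV-G and undersell BaEV on NK cells, and raising the dose is poor value.

Start from the quantity being bought. For N viable cells at harvest, a transduced fraction f and a vector volume v, yield per microlitre is N × f / v. Multiplying v by five only about doubles f, so yield per microlitre falls to around two-fifths.

The fraction also depends on the medium. With BaEV, using methylcellulose to raise viscosity from 0.8 to 3 centipoise (cP) multiplies f by roughly five to eight, with no detectable loss of viability and no change in v. The benefit declines beyond 3 cP, which fixes the target. Thickening does not lift the NK maximum with VSV-G, which settles the envelope. Most commercial enhancers achieve less, and combining them with thickening gains nothing.

Next, convert viscosity into a recipe for 56 kDa methylcellulose. Use published values or a capillary viscometer, in which flow time is proportional to viscosity for liquids of similar density. Water is about 0.69 cP at 37°C, so:

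viscosity ≈ 0.69 × sample time / water time.

The required dilution therefore takes about 4.3 times as long as water. Call its percentage p. With a 3% stock in IMDM, conservation of polymer gives:

stock volume = final volume × p / 3.

Make the final volume about 200 µL, including 100,000 cells, IL-2 at 100 U/mL and, initially, 1–2 µL of 200-fold concentrated BaEV reporter. Incubate for 24 hours, wash in warm medium and resume expansion. Measure N × f on day nine, since early expression inflates f.

Finally, compare both media on one donor at an equal, non-saturating dose. If there is no gain, check viscosity and neighbouring concentrations before settling for ordinary medium. If there is, confirm it across donors and set the facility's reduced dose by titration on NK cells.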